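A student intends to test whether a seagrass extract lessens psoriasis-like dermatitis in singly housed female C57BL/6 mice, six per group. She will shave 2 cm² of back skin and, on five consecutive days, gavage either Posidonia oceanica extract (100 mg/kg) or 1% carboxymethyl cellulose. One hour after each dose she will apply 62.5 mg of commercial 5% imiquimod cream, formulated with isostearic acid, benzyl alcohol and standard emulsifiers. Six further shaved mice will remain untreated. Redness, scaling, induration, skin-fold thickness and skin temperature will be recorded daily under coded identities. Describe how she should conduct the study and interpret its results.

She should randomise the mice, take baseline readings, give the extract in the same volume of carboxymethyl cellulose as the controls receive, and measure at a fixed time before each day's cream, monitoring weight and welfare. Imiquimod controls should develop redness, scaling and thickening from about the second or third day, while untreated skin stays normal.

The cream base could itself contribute, since isostearic acid can inflame skin. That would matter if she wanted to attribute the dermatitis to imiquimod alone. Her question, however, is whether the extract reduces dermatitis caused by the whole cream, and both dosed groups receive the same amount. The base cannot create a difference between them, so she needs no base-only group.

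She should confirm induction against the untreated mice, then compare the two gavaged groups over time with a repeated-measures analysis, using the mouse as the unit. Lower scores and thinner skin folds, supported by temperatures nearer normal, would mean that the extract lessens psoriasis-like dermatitis in this model. Similar courses would mean no detectable benefit at this dose, although six per group could miss a small effect.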